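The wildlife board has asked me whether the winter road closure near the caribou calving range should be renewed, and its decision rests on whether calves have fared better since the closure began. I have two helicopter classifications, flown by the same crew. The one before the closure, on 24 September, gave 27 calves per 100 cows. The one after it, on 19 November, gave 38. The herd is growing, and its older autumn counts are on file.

The natural first move is to call the gain conservative, since November's calves had eight more weeks to die. But observed ratios can climb through autumn despite deaths, possibly because mothers join visible groups late. Timing could supply this whole gain.

I'll regress the older growth-period ratios on day of year and year, then subtract 56 times the daily slope from 38. I'll repeat that at both confidence limits and include both counts' sampling error. If the adjusted difference could be zero, I'll tell the board that improvement is not established.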